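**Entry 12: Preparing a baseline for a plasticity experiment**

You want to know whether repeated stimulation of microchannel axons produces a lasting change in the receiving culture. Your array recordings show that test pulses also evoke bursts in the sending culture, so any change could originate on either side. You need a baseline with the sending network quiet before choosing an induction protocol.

**Action:** Treat the sending chamber with CPP and CNQX (50 µM each), keeping the receiving fluid about 2 mm higher. This interrupts excitatory transmission there without disabling axons.

**Caution:** Tetrodotoxin can wipe out most of the test response despite counterflow, probably by entering the channels. Induction would then appear ineffective, although the receiving culture's spontaneous activity looks healthy.

**Verification:** Experience across devices is limited. Before induction, confirm that sending responses are gone and receiving responses remain near their untreated size. If they shrink, investigate antagonist leakage, which could also block plasticity.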